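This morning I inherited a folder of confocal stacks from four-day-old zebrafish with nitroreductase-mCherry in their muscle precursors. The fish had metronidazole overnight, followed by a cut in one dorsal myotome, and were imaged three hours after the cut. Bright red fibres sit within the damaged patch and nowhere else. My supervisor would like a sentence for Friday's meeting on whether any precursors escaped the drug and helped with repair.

Three hours is very early for repair, and these fish have both dying red cells and torn fibres. Loose mCherry could have entered those fibres with no fusion at all, so I will keep them out of the lineage count. My sentence will be: "These are probably injured fibres that took up mCherry from ablated cells, although earlier labelling cannot be excluded, and they show neither survival nor regeneration." Next time I will image before cutting and follow each fibre for three days, counting only new, lasting label from about day one or two.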